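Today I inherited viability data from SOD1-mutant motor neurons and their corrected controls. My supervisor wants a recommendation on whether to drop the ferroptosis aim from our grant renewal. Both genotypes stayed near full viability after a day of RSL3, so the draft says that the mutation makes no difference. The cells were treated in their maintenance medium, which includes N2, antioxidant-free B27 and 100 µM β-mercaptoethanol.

I cannot compare vulnerabilities using an assay in which nothing died. The β-mercaptoethanol could be shielding both genotypes and hiding a real difference. It is tempting to dismiss a cysteine-supplying additive when the drug targets GPX4 directly, but this thiol can block RSL3 killing too, whichever B27 we buy.

Before recommending anything, I will divide each genotype's differentiation between the current medium and an otherwise identical thiol-free version. I will rinse away the old medium, prepare RSL3 in the matching recipe, and verify that withdrawal alone is harmless. All four groups will receive a 24-hour, twofold series running from 2 µM to under 1 nM.

After subtracting each medium's blank, I will scale readings to each group's own vehicle wells and fit EC50s. The thiol effect has not appeared consistently across laboratories, and these paired curves will tell me whether we have it.

The grant decision should rest on mutant versus corrected EC50s without the thiol, repeated across differentiations. I also want liproxstatin-1 rescue at 1 µM and BODIPY-C11 oxidation in GFP-free cells before calling any death ferroptotic.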